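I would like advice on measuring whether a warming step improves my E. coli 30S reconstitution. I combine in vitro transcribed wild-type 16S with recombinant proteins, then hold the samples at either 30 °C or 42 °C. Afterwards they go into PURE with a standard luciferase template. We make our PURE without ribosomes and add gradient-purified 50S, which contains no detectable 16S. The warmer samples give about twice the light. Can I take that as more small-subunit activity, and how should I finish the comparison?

Yes, that is the right reading. Attribution becomes difficult when native 30S subunits are present alongside new ones, since either could make the luciferase. Such experiments need a reporter with an orthogonal Shine–Dalgarno site, and because labs get mixed results on how silent those sites are, each must check its own against native ribosomes. Your translation mix contains no native 30S. The reconstituted particles are its only small subunits, so your standard reporter and wild-type 16S are appropriate.

Finish the comparison as follows.

1. Prepare one pool of rRNA and proteins, and divide it between the two temperatures. Keep the buffer and incubation time identical.

2. Bring both samples to the same temperature before adding them to PURE, so that the treatment affects reconstitution alone.

3. Transfer equal amounts, based on input 16S, into portions of one translation mix. Hold 50S, bS1, reporter template and final magnesium constant.

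4. Include the customary mock reconstitution without 16S at each temperature. It gives you the baseline to subtract and should be essentially dark.

5. Incubate at 37 °C and sample at several times. Choose a point at which luciferase is still accumulating steadily, and check with a twofold dilution of the particles that light responds roughly in proportion.

6. Calculate the ratio of blank-subtracted light for the 42 °C sample to that for the 30 °C sample.

7. Repeat with at least three independent reconstitutions, and report the paired ratios with their spread.

If the ratio stays near two, conclude that warming roughly doubles the translation activity recovered per unit of rRNA. Light alone will not tell you whether you have more active particles or better activity per particle, so describe the result as activity. That is enough to justify adopting the warmer step in your protocol.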